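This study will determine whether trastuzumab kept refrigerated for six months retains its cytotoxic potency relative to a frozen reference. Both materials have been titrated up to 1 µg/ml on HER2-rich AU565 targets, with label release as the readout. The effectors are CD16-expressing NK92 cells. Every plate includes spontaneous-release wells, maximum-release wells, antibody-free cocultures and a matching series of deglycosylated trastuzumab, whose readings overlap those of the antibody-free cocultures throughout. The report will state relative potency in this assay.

Keep deglycosylated trastuzumab as the negative control and carry out the standard relative potency analysis. Such a control becomes misleading with primary CD56+ effectors, which are sensitive enough to kill substantially at its higher doses, so that subtracting it removes real activity. This study uses the much less sensitive NK92 line, and the control matches antibody-free wells across the tested range. There is therefore no residual killing to allow for.

The analysis will proceed in the following order.

1. Each plate will be checked against the laboratory's established limits for spontaneous release and replicate agreement, since leaky targets or uneven dispensing make the curves unreliable.

2. Readings will be converted to percent specific lysis using 100 × (sample − spontaneous release)/(maximum − spontaneous release), with both reference values taken from the same plate.

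3. Mean lysis in the antibody-free cocultures will be subtracted to remove natural killing. The deglycosylated wells would give the same answer within assay noise. They will be plotted as the negative control, and no curve will be fitted to them.

4. Stored and reference materials will each be fitted with a four-parameter logistic curve. Their slopes and plateaus must be comparable before a single potency value is assigned. If either lacks an upper plateau, top-dose lysis and the concentration shift at equal lysis will be reported instead.

5. The stored material's log EC50 will be subtracted from the reference log EC50 within each run. These differences will be averaged across independent runs, back-transformed and multiplied by 100 to give percent relative potency, with a 95% confidence interval. The ratio of maximum lysis will accompany it.

6. Potency will be judged against the predefined acceptance range. The control will be described as inactive with these NK92 effectors at concentrations up to 1 µg/ml.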